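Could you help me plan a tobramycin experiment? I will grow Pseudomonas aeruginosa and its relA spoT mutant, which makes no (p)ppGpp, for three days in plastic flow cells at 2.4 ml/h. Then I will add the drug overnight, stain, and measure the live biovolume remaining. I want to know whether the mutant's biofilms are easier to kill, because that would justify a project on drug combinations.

First establish what you would be treating. After three days and a flush, such mutants of at least some P. aeruginosa strains leave only residual aggregates, often with dead or filamentous cells. Counting it all could credit the drug with killing biofilm that was never attached. Washing first could discard fragile biofilm.

1. On day three, mark fields in both strains and record a short movie and a z-stack at 2.4 ml/h. Anything drifting is unattached.
2. Flush every channel for the same time at one much higher rate that spares the parent's structures. Record both settings and reimage.
3. Divide mutant by parent biomass at each stage. If the ratio barely moves, omit the flush from your drug runs. If it drops, report both ratios and test the drug in flushed and unflushed channels.
4. Give each condition a drug-free control, since the mutant can stain as dead without treatment.

Call the outcome killing of residual aggregates, and base the combination project on drug effects in material that stays put through the flush.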